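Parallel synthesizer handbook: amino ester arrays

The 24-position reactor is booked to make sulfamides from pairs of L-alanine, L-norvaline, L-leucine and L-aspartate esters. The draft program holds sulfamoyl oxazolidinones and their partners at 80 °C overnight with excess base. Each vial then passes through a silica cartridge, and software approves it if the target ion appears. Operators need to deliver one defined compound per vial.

1. Remove the heated basic hold, because it can epimerize amino esters without changing the target ion.
2. Make sulfamoyl chlorides separately from the hydrochlorides and sulfuryl chloride, trapping the fumes. Leave out base to protect the α-centres.
3. Dispense chlorides and partners into ice-cold vials, followed by triethylamine. Program 30 minutes at room temperature so that contact stays brief.
4. Anticipate twin NMR signals and quantify them, or use HPLC verified with an opposite-enantiomer partner. Cartridges seldom separate diastereomers, and evidence is too sparse to predict which pairs suffer.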